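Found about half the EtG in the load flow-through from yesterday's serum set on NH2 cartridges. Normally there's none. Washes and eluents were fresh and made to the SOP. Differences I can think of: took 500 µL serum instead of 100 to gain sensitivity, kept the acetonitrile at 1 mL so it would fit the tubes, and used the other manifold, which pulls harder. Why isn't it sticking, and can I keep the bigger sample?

Your load was almost certainly too watery. NH2 holds EtG partly by hydrophilic interaction, which needs high acetonitrile, and you went from about 91% to 67%. Five times the serum also brings more salts to compete for the exchange sites, and the faster flow probably added to the loss.

You can probably keep the 500 µL if you restore the ratio. Add internal standard, precipitate with 5 mL acetonitrile in a 15 mL tube, spin, and load the supernatant in portions at about 1 mL/min or less. Bleed off the vacuum or use gravity.

Try that first on spiked serum in duplicate, alongside your usual 100 µL preparation on the same manifold, and check both flow-throughs. If only the larger sample breaks through, you're short of capacity, so use a bigger sorbent bed with scaled washes and eluent, or settle for 250 µL with 2.5 mL acetonitrile. If both do, slow the flow further.

Compare signal to noise before revalidating, because extra suppression can eat up the gain. Reconstituting the 100 µL preparation in a smaller volume may do just as well. I'd re-extract yesterday's set, especially the lows and negatives.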